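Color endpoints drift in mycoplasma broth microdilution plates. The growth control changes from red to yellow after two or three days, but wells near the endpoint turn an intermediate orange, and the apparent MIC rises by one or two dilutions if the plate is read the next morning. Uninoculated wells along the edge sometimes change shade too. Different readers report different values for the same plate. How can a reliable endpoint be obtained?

Read each plate as soon as its growth control shows a definite color change, and record the lowest concentration with no change as the MIC. Orange counts as growth. Partly inhibited cells keep producing acid, so the overnight rise is expected and should not replace that initial reading. Check plates two or three times daily, timing setup so the control turns during working hours.

The edge wells point to evaporation or carbon dioxide exchange shifting the pH. Use 200 microliters per well, press an adhesive seal down firmly, and incubate in a humid box in ambient air if the species allows. If the edges still drift, fill them with sterile broth and use only the inner wells. Turbidity suggests contamination, so streak any cloudy wells on blood agar.

Next, standardize the inoculum, since a heavy one raises the MIC. Use frozen, titrated aliquots diluted to 10,000 to 100,000 color changing units per mL, and confirm the count each run. Start every batch of broth at the same pH, usually about 7.6 for glucose fermenters.

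To bring readers into agreement, include a sterile broth well and another adjusted to about pH 6.8. Read when the growth control matches the acidified well, and judge the drug wells against the sterile one. Photograph plates on white under fixed lighting, have two people score independently, and repeat if they differ by more than one dilution. Include a reference strain each time.

For a quick check, run that strain in duplicate beside a fully uninoculated plate. Any change in the sterile plate implicates sealing or medium, while drift confined to inoculated wells points to timing or inoculum. If disagreement persists, read phenol red absorbance near 560 nm with a fixed cutoff, or confirm by agar dilution.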